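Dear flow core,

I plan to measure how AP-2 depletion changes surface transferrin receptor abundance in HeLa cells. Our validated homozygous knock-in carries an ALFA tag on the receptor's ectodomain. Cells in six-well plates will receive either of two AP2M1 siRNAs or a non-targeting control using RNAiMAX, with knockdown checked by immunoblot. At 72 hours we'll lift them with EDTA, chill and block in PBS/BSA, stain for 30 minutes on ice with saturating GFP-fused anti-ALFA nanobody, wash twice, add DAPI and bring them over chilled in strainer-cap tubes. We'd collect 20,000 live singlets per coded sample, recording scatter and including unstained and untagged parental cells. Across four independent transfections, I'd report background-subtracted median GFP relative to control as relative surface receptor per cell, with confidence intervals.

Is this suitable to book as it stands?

The green signal in this experiment should come from nanobody bound to accessible ALFA tags, plus autofluorescence and nonspecific sticking. Untagged parental cells put through the stain show what you would see without any tagged receptor, and unstained cells show the autofluorescence. Knockdown might shift that background slightly, but transferrin receptor is abundant on HeLa cells and should accumulate at the surface when AP-2 is lost, so a small shift is unlikely to distort the ratio.

Unequal uptake of the probe would matter, since control cells internalise receptor faster than depleted cells. Staining on ice suppresses that traffic, and DAPI excludes permeable cells whose internal pool could be labelled. Some recycling can occur during lifting, but it should largely continue each population's existing balance until chilling, and EDTA avoids proteolytic loss of the ectodomain. Serum transferrin should not compete for the tag, while shed receptor is largely removed with the medium. The nanobody is monovalent, binds tightly and is used at saturation, so crosslinking, loss during washing and compression of the higher signal are all unlikely.

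Depleted cells could also differ in size, and larger cells would tend to carry more receptor. That would complicate a claim about membrane density, but you are reporting receptor per cell, and scatter will flag a substantial change. Likewise, altered receptor synthesis could contribute alongside reduced endocytosis, but your stated measurement does not depend on separating them. Incomplete transfection could pull the median towards the control value, although the immunoblot and fluorescence distributions should reveal this. Agreement between two siRNAs would make an off-target explanation unlikely, and the validated homozygous knock-in means there is no untagged receptor pool to miss.

None of these risks looks large enough to justify altering the design. I am fairly confident that background-subtracted median GFP will track relative surface receptor per cell under these conditions, with little risk of a misleading result. Please go ahead and book the session as planned.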